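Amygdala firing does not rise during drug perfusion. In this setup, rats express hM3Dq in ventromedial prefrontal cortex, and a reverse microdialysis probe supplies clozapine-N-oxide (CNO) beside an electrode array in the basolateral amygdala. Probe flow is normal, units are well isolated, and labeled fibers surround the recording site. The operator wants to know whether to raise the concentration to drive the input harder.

**Possible cause.** The drug may already be acting, but weakening the input. A dialysis probe in the amygdala reaches prefrontal terminals, where hM3Dq need not have the excitatory effect it has on cell bodies. In slices of this projection, allow for a drop of roughly one-third in evoked transmission. The mechanism is unknown. The evidence is scant, laboratories report differing outcomes, and suppression in vivo is unproven, so test this explanation directly.

**Diagnosis.** Leave the concentration alone for now. Neither unit firing nor c-Fos staining measures release.

1. Express channelrhodopsin together with hM3Dq in one set of rats and alone in another. Give the same projection about six weeks to express in both.
2. Make amygdala slices containing no source cell bodies. Clamp neurons at −70 mV with picrotoxin in the bath.
3. Adjust the light for submaximal excitatory currents of about 100 pA. Every 30 seconds, present two flashes 50 ms apart.
4. Obtain five minutes of stable responses, then perfuse 10 μM CNO and take the mean of the final five minutes.
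5. Find the percentage change, 100 × (CNO − baseline)/baseline, and use a two-sided test. Its sign matters most, since a negative value indicates suppression.
6. Divide each second response by the first. If this ratio climbs as the first response declines, reduced release is likely. Verify that both stay unchanged in rats without hM3Dq.
7. Check whether the groups' ratios differ before drug application, which could indicate an effect of expression alone.

**Remedy.** Keep local CNO as an activating treatment only if it increases transmission. Failing that, consider stimulating the terminals optically or activating retrogradely targeted neurons at their cell bodies. Validate either replacement and allow for recruitment of collaterals. If chemogenetic sessions include behavior, test receptor-positive and control animals with both drug and vehicle, and track locomotion.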